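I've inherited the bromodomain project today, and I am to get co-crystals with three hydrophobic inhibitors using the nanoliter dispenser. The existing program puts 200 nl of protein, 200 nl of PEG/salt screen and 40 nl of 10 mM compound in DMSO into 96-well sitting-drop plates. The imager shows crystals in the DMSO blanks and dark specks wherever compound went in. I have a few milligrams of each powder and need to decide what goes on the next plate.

I suspect the compounds fall out as the DMSO is diluted, spoiling growth. Dispensing less could cost occupancy, so I'll replace the solvent. I'll make 10 mM stocks from powder in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. My 40 nl addition already matches the required 0.2 µl per 2 µl. This mixture is hardly proven, so I'll keep DMSO rows and give both solvents wells lacking protein or compound, to see which component precipitates.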